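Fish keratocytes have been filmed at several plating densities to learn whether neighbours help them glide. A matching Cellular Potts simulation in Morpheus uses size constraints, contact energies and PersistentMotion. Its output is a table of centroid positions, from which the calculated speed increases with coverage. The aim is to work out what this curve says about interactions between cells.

Each recorded position is the mean of the N pixel coordinates carrying one label: R = (1/N)Σxᵢ. Speed is then |R(t+Δt) − R(t)|/Δt. Neither expression requires those pixels to touch.

Nor does the energy. The area term counts pixels wherever they lie, and the perimeter term charges only a finite price for a detached piece. Propulsion can pay that price. A blocked cell can therefore advance by breaking up and passing through its neighbour. Since obstruction grows with coverage, this can inflate speed most in crowds while the tracks look ordinary.

It follows that the decisive test is to forbid that route. Count connected components per label, joining across periodic edges, and plot the fraction of split cells against density. Add ConnectivityConstraint and repeat the otherwise identical series. Because it rejects moves, check that solitary keratocytes still glide realistically, and recalibrate if needed.

A rise that disappears with the splitting is an artefact, and the slope may even turn negative. Speed rising without persistence is a further warning. The affected parameter range is unknown, so try several propulsion strengths and contact energies.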